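A physiologist would naturally assume that mouse blood is safe on ice. Yet within a couple of hours it can lose most of its plasma arginine, probably because an enzyme in the tube goes on turning it into ornithine.

A crystallographer may put similar trust in the refrigerator, where a purified protein's paired form can drift back into a mixture of singles and pairs and stop crystallising. The chemistry differs, but in neither case does cold hold the sample still.

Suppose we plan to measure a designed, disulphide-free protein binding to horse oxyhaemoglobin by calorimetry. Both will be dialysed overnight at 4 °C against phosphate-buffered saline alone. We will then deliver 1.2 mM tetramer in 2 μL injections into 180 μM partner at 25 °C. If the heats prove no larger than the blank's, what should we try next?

Begin with the night in the cold room, since whatever can react in a stored sample has hours to do so. Oxyhaemoglobin slowly oxidises itself, shedding superoxide and peroxide. With the human protein at millimolar concentration, such a dialysis can erase binding, probably by damaging the contact surfaces. Horse haemoglobin is under suspicion by analogy, and a sound design might be abandoned as a result.

The next run should therefore use fresh proteins dialysed with fresh 1 mM β-mercaptoethanol, because adding it to the old samples may repair nothing. Another route is to skip the wait, as the physiologist must, by gel-filtering both proteins and promptly titrating 600–800 μM partner into 20–40 μM haemoglobin. Subtract the matching blank either way. Binding that appears now would implicate the handling. Only if the trace stays flat should we try another temperature.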